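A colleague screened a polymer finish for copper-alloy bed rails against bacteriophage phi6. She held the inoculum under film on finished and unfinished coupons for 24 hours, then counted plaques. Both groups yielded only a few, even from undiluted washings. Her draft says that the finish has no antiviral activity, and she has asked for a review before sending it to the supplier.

A reduction measured against bare metal shows only how far a coating outperforms that metal. Her alloy may remove several log unaided, so the tie cannot establish inactivity. She should rerun with three sterile plastic dishes under matching conditions for the same time. If bare coupons fall far below plastic, the loss exceeds natural decay and implicates the alloy. She should then try about three hours of uncovered drying in a safety cabinet. Copper may remain active even then, so bare coupons must track plastic before the bare-minus-finished log difference is credited to the finish.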